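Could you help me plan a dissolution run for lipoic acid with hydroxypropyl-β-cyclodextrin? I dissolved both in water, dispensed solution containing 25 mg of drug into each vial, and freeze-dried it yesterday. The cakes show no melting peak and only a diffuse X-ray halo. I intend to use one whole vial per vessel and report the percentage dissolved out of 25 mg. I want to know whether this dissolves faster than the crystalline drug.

Your plan is sound. Large hidden losses of lipoic acid are a concern after high-energy milling, where ball impacts heat and shear the drug. Your material went from solution to the freeze-dryer and met no such impacts, so use 25 mg as intended.

Transfer each cake completely, rinsing its vial with some of the medium. Run 25 mg of crystalline drug in parallel, with at least three vessels per form at identical temperature and stirring speed. Sample frequently in the first ten minutes and compare the curves.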